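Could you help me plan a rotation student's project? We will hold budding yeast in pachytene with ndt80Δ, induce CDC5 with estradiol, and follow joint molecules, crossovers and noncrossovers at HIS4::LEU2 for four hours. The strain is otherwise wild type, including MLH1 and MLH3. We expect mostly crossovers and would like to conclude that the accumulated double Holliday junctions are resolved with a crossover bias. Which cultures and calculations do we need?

Two cultures will do, and your reading is sound. The time to worry is when an induced bias might depend on the double-strand breaks that keep forming during arrest. That happens with Yen1ON, whose crossover excess disappears once breakage is stopped. You are triggering resolution with Cdc5 in cells that have MutLγ, the Mlh1–Mlh3 complex. That crossover bias survives when new breaks are shut off, so your student has no need to build a shutoff strain.

Let junctions accumulate until about eight hours into sporulation, and take a starting sample. Divide the culture, giving one half estradiol and the other vehicle. Sample both over the next four hours, following the loss of joint molecules alongside the appearance of products.

For each product, subtract the gain in the vehicle flask from the gain in the induced flask. This allows for the noncrossovers that would have accumulated anyway. Divide the added crossovers by the added noncrossovers, and report a crossover excess as biased resolution of the accumulated junctions.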